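A new intermediate cell type is what I'd have hastily called an epithelial sequencing cluster with markers from two lineages. According to my reading, it's often probably pairs of attached neighbours, each logged as one cell with unusually plentiful RNA. The general point is that a method records whatever pieces the preparation delivers, however many individuals they contain.

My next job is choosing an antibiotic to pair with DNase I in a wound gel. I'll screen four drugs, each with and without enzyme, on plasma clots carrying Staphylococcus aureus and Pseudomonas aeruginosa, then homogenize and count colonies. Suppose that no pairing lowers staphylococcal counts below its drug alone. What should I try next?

I too would be trusting a preparation to deliver individuals, and the less completely it does so, the fewer I record. Staphylococci can stay attached through homogenization as epithelial cells do through digestion. DNase can separate them, probably raising the colony yield from whatever survives. I might abandon four good pairings. And whereas a cell pair carries telltale markers, a colony won't tell me how many cells founded it, so I must look before plating.

Before ordering other drugs, I'll repeat with vehicle and DNase-only clots, since flat counts can't exclude a benefit masked by dispersal. I'll count fluids and rinses too, and compare homogenates microscopically. Where clumping differs, I'll remove the antibiotic and try a brief digestion on half of every sample, seeking plateau counts without harm to dispersed control cells. I'll rank the pairings only at matching particle sizes.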